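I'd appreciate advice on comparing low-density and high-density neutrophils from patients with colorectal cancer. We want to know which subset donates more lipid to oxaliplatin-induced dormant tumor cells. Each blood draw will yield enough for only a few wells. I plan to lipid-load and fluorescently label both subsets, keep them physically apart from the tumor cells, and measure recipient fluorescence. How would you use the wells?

Most people would start with 0.4 µm inserts, but both subsets could then look inactive. Neutrophil lipid label can reach these recipients in conditioned medium without detectably crossing an insert, although the evidence is qualitative and confined to this pairing. Also apply unfiltered medium from equal numbers of each subset, matching volumes and times. Include final-wash and probe-only wells, and measure viability, since a more fragile subset might release more dye or debris. Don't dismiss either subset on a negative insert, and rank them only after confirmation with isotope-labeled fatty acid.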